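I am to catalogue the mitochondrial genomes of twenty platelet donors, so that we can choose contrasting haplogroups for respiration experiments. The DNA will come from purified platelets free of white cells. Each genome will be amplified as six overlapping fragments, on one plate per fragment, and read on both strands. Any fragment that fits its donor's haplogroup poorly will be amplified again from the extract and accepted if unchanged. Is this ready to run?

Nuclear copies of mtDNA are the customary worry, but platelets have no nuclei, so I can put that aside.

What bothers me is that each record is joined from pieces that travel separately, and that when they disagree I question only the outnumbered one. A disagreement says that the pieces may have different sources, without saying which source is the right one. If the larger group was misplaced, the lone piece will pass every repeat, because nothing was ever wrong with it.

Usually my odd fragment will be the intruder, and the repeat will expose it. But suppose five products came from a neighbouring donor's tube. The sixth would reproduce, I would call its variants private, and we would choose that donor for a haplogroup that belongs to somebody else.

So the rule must change before I start. The odd fragment may be the only one from the right donor, and reproducing it cannot validate the genome. I will return to the original extract, never the stored products, and amplify the whole odd fragment with its overlaps, plus at least one majority fragment containing sites that separate the two lineages. If the odd fragment changes to match a confirmed majority, I replace it entirely. If it holds and the majority changes, I resequence the whole genome. I accept private variants only when both sides reproduce and fit one lineage.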